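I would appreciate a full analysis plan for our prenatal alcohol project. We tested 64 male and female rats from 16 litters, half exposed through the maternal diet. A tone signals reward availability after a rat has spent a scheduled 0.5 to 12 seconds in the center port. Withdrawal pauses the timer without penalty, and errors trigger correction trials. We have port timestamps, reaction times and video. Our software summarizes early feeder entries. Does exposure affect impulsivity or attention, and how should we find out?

Your priority is to recover responses that rats begin and then cancel. They take little effort and outnumber early feeder entries severalfold, so the software summary could understate an impairment.

1. Sort withdrawals before the tone by what happens next. A quick return without a feeder visit is a premature initiation. A feeder entry before the tone is a false alarm. Treat these as separate main outcomes.

2. Examine withdrawal durations with exposure concealed, and choose limits that exclude flicker and extended disengagement. Verify on video that real initiations survive.

3. Remove correction trials. For each animal, divide each event count by the remaining trials, counting every event even when several share a trial.

4. Graph both rates against scheduled hold, and calculate them separately for short and long holds. Four seconds is a reasonable boundary, but commit before comparing groups. Pooling lets easy trials obscure an effect.

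5. Test exposure, hold length and their interaction in a mixed model that includes sex, with rats nested within litters. Make sure a few extreme animals do not explain the result. Compare completed trials and mean reaction times for signs of learning, motivational or motor differences.

6. Present both outcomes. Similar false-alarm rates alone show only that completed responses did not detectably differ.

7. Evaluate attention separately, since wrong choices and omissions may be scarce. For each rat and hold category, compute reaction-time skewness as n × Σ(x − mean)³ / [(n − 1)(n − 2)s³]. Here x is a reaction time, n is the number of trials and s is the sample standard deviation. High values suggest lapses, provided more than one slow trial produces them.

Support for scoring initiations comes from unpenalized, cumulative holds like yours, but they may not always be the more sensitive measure. Compare the two effect estimates in your data, and measure locomotion independently if you need to distinguish impulsivity from hyperactivity.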